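Catching the rare firing of neurons in the mouse dentate gyrus seems to call for a sensitive, slow calcium indicator. I read that strong expression makes those cells more excitable, possibly by buffering calcium, and can even bring on seizures. Some of the activity reported is the reporter's doing.

Congo red errs the other way. Added to agar to show how much polysaccharide bacteria secrete, it can hold back mutants with leaky envelopes, whose thin growth then reads as low secretion. Both tools act on the cells that they are supposed merely to reveal.

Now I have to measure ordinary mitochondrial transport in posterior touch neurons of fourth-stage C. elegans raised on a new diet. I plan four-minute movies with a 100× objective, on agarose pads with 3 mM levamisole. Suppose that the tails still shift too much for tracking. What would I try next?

The recipe already exposes every specimen to something biologically active, and strengthening such an ingredient risks carrying the whole dataset further from normal. Levamisole is my indicator or dye, and transport is my firing or secretion. Since those examples err oppositely, they can't give me a direction.

That comes from what's known about these neurons. At 3 mM, levamisole roughly doubles the moving fraction, while anterograde speed is about a quarter lower. I might credit the diet with busy, slow traffic. Adding a clamp while keeping the drug wouldn't help, because the doubling persists under compression.

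I'd therefore switch to a microfluidic membrane and omit the drug. At three frames per second, I'd count movement as at least 0.6 μm over five frames, confirm that stationary mitochondria jitter less than that, and report fraction and speed separately, excluding the earlier pad movies.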